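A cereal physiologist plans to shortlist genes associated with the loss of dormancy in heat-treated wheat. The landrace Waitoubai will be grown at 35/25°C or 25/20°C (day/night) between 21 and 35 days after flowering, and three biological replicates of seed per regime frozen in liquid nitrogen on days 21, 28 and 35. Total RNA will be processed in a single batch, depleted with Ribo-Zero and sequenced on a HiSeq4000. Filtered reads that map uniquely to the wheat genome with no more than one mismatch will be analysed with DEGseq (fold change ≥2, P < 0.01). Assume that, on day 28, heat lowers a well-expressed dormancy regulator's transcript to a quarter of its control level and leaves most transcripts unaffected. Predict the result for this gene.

The expected count depends first on how many reads survive mapping. Wheat's three homoeologous copies are often about 97% identical in coding sequence, leaving roughly three to five differences per 100–150 base read. Many reads can therefore be assigned uniquely, although conserved stretches and landrace variants exceeding the one-mismatch limit will cause losses. Because both regimes use the same genotype, these losses should be proportionally equal. As a rough illustration, 2,000 control reads against 500 heated reads would become 1,000 against 250 if half were discarded, preserving the ratio. Misassigned reads from unchanged homoeologues would have to supply about a third of the control count to weaken the decrease to twofold, which is unlikely with such strict mapping.

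Library composition could also shift the ratio, since seed storage transcripts are abundant and ribosomal depletion can vary. However, hiding this decrease would require a twofold normalisation error between regimes. Single-batch processing and a mostly unchanged transcriptome make that improbable.

DEGseq's sampling-based model understates biological variation, so it can give overoptimistic P values for marginal genes. Here, counting noise is roughly 3–6% per library, and even biological variation of 20–30% is small beside a fourfold change.

The regulator should therefore be called significantly downregulated on day 28, at about 0.25 of control, or a log2 fold change near −2, comfortably passing both thresholds. It belongs on the shortlist as a gene associated with the heat treatment, with its causal role in dormancy loss still to be tested.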